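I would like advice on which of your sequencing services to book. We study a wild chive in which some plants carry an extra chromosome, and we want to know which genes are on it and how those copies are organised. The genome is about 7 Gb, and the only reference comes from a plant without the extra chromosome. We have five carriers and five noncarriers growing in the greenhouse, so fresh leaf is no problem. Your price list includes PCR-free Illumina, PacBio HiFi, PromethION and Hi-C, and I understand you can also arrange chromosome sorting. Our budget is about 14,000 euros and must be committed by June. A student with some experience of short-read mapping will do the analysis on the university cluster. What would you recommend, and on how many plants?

I would book deep HiFi on one carrier and PCR-free Illumina on all ten plants. Comparing carriers with noncarriers identifies sequence on the extra chromosome, probably a B, while HiFi shows how its gene copies are arranged.

1. Confirm chromosome counts and estimate the extra chromosome's size by flow cytometry. Check leaves, since B chromosomes can vary between tissues, and choose the carrier with the most copies.
2. Sequence each plant to about 8 to 10x with paired 150 base reads. Your student can look for increased depth and k-mers found only in carriers.
3. Aim for 30x HiFi, about 210 Gb or three Revio cells. One extra chromosome in a diploid gets half that coverage. Submit young leaves, flash frozen after two days in darkness.
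4. Assemble with hifiasm, identify contigs using the carrier k-mers, and annotate their genes. Arrange a node with about 512 GB of memory and some assembly help.
5. If a gene shows extra Illumina depth only in exons, check its HiFi sequence for introns. It could be an intronless retrocopy or a complete copy with introns too divergent for short reads to map. Genomic aligners can miss retrocopies, so also run candidate reads through a splice-aware aligner such as GMAP.

This may use most of your budget, so get a quote and trial the extraction well before June. If necessary, reduce Illumina to three plants per group.

Add Hi-C on the same carrier if money remains and you need order along the chromosome. PromethION is better for arrays too long and uniform for HiFi. I would skip sorting unless a pilot shows that the chromosome separates cleanly.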